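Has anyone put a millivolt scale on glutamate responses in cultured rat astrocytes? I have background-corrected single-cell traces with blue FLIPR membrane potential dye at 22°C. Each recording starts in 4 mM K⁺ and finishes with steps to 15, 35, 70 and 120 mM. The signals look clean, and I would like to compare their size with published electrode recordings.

Check the dye's apparent charge before converting anything. Regress ln(F/F0) on ln(K/4) above 10 mM, intercept included. If K⁺ governs the potential, this Nernst slope is the charge's magnitude, typically 0.6–0.7, and ΔV = 25.4 mV × ln(F/F0)/slope.

A far shallower slope may indicate incomplete K⁺ control and at least doubled estimates, so get electrode confirmation before using it. Magnitudes from 1 upward suggest underestimates, as textbook Goldman permeabilities can produce by narrowing the calculated voltage range. These guide values come from scant work in other cells, so clamping a few astrocytes is worthwhile.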